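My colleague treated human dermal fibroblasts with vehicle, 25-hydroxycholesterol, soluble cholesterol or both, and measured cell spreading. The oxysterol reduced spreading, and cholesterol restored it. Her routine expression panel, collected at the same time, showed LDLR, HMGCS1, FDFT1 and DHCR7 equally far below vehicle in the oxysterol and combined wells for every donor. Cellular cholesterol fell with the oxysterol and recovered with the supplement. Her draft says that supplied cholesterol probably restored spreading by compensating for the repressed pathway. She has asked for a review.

Accept the interpretation as she has written it. A rescue of this kind misleads when soluble cholesterol also reverses the oxysterol's repression of SREBP-2 target genes. The cells may then resume making intermediates as well as cholesterol, and recovery no longer shows which they needed, or whether the inhibitor was simply neutralised.

Her expression panel shows that this did not happen. In the combined wells, all four genes were as low as with the oxysterol alone, in each donor and at the time spreading was scored. The cells therefore spread normally while the repression was still in place, which is what a bypass predicts. Her direct measurement of cholesterol supplies the separate evidence that it was lost and then replaced.

She needs no further experiment to support that sentence, and "probably" is the right strength for it. She can plot spreading, expression and cholesterol content together, paired by donor, and carry on with the manuscript. The conclusion applies to these fibroblasts with this cholesterol preparation and exposure time.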